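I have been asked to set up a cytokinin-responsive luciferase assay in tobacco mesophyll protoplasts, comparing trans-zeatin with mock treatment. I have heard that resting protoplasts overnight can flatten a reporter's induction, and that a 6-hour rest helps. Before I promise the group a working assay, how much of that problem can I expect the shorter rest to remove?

I can't put a fraction on it for tobacco. The effect is known for ARR5p::LUCm3 in PEG-transfected protoplasts from one dark-grown Arabidopsis culture. There, waiting overnight brightens the reporter and takes away most of its response over background, while 6 hours gives dimmer but clearer induction. For my leaf cells, that supplies a starting point and a reason to check.

I need to divide one transfected batch between 6-hour, 8-hour and overnight rests. The middle one matters because some promoters need a little longer. Each portion gets replicate mock and treated wells, 200 µM D-luciferin, an hour of baseline, and then 1 µM trans-zeatin or mock, all read with identical settings. I also want a positive control with a co-expressed type-B response regulator, since the reporter alone may respond weakly.

From the areas under the post-treatment curves, I'll calculate treated divided by mock and treated minus mock, and judge both against replicate noise. I'll make 6 hours the working schedule and quote a benefit only after that comparison.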